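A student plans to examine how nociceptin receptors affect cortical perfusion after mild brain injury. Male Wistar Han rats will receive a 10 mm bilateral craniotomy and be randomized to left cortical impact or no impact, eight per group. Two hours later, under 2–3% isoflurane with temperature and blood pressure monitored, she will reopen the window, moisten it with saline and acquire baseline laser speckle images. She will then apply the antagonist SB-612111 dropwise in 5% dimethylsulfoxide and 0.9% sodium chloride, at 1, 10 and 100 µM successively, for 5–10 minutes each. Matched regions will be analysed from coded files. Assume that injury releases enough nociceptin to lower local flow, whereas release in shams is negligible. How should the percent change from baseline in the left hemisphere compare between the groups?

An arteriole near the impact spends two hours exposed to released nociceptin and, on the stated assumption, is still constricted at baseline. Saline may rinse peptide from the surface, but moistening should remove little from the tissue. As SB-612111 diffuses inward, receptors are blocked and the vessel relaxes. Micromolar applications leave ample margin over nanomolar affinity, although intact dura would slow arrival. A sham arteriole has little nociceptin tone to lose.

Both vessels also experience isoflurane, which dilates them. To erase the difference, it would have to exhaust their capacity to relax, which is unlikely where nociceptin is holding flow down.

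With the first drop, both meet roughly 0.7 M dimethylsulfoxide, which was absent at baseline and can itself raise flow. Shams share this exposure, so it would have to act much more strongly on uninjured vessels to cancel the contrast. It could affect the size of the difference, however, and vehicle-treated injured rats would be needed to quantify the receptor's share.

The left hemisphere should therefore show a larger percent increase in injured rats, probably growing or levelling off with successive applications, which combine dose and elapsed time. Shams should show little change or a smaller, nonspecific rise.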